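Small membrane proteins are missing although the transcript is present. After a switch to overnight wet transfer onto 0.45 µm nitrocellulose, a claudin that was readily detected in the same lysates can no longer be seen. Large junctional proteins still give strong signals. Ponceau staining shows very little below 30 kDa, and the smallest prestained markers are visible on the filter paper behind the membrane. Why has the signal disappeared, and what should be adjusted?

The claudin has almost certainly passed through the membrane. At roughly 20 to 25 kDa, it transfers quickly and is poorly retained by 0.45 µm nitrocellulose overnight. The markers on the filter paper and the missing small proteins on Ponceau both show this, so there is no reason to suspect expression or remake the lysates.

Switch to 0.2 µm PVDF, prewetted in methanol, and transfer at 100 V for 45 to 60 minutes with cooling. Use 25 mM Tris, 192 mM glycine and 20% methanol without SDS, since methanol improves retention and SDS reduces it. Equilibrate the gel in this buffer for 10 to 15 minutes first. Nitrocellulose with 0.2 µm pores is also fine, and returning to the previous transfer method is a sound fallback.

On the next run, place a second membrane behind the first and stain both with Ponceau. Small proteins on the second mean the transfer should be shorter still, while a Coomassie stain of the gel will show whether too much remains behind. Drying PVDF before rewetting and blocking also helps retention.

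If the large junctional proteins need the overnight run, cut the gel at about 50 kDa and transfer the two parts separately. If everything must run overnight, use the 0.2 µm membrane at about 15 to 20 V in the cold, and check the backing membrane again.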